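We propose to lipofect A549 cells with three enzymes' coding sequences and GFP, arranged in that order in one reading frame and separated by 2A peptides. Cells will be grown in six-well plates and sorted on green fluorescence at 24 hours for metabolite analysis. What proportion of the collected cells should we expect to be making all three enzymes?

In reviewing this paragraph, I paused at the use of one colour to vouch for several products. If components can be expressed independently, some selected cells lack part of the set and dilute the measured output. That happens with three premixed plasmids, where only about half of expressing cells show all three, and each plasmid needs its own reporter.

This proposal has no separate plasmids to diverge. All four proteins come from one message, and ribosomes reach GFP by translating the three enzymes first. The amounts need not be equal, but essentially every green cell should be making the whole set.

I support the plan as written. Set the gate against untransfected cells, collect live GFP-positive singlets, and express metabolite output per collected cell.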